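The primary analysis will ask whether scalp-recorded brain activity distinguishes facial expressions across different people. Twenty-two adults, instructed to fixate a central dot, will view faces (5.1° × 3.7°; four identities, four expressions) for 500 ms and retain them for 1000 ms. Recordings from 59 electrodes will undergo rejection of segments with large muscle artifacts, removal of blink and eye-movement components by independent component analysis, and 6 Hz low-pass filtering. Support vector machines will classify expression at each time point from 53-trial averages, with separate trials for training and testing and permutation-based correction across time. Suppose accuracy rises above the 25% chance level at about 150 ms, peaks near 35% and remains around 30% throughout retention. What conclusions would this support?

This result would support the conclusion that scalp-recorded brain activity carries information about facial expression from about 150 ms after onset and throughout retention. Accuracy of 30–35% is modest, but meaningful wherever it survives permutation correction, because testing uses separate trials. The onset fits the timing of face perception, and persistence after the image disappears is consistent with maintenance in working memory.

For eye movements to explain the result, gaze would have to differ consistently by expression and leave a usable voltage after correction. Here, participants fixate, the informative features lie within roughly two degrees of the dot, and ocular components are removed. Decoding also begins before most feature-directed saccades would occur. Residual artifacts are therefore an unlikely explanation, and we will interpret the signal as neural.

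Because each expression appears on all four faces, identity alone cannot supply the classification. We will report that expression is decodable across these four identities during both viewing and retention, with the information reflecting visual features of the expressions, their emotional meaning, or both.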